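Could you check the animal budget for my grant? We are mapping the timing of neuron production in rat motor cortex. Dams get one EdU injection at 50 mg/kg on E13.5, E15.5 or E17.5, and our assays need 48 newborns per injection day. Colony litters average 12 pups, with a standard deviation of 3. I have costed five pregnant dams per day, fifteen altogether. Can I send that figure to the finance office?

Your dams will carry to term after 50 mg/kg, yet your litter average comes from untreated animals. EdU can damage cells through subsequent divisions, and one dose above about 25 mg/kg can reduce the number born. Your E17.5 group cannot be assumed to escape this. Fifteen is a reasonable budget if you change the dose.

First, write 25 mg/kg into the proposal, counting the sperm-positive day as E0.5. Neurons label clearly at 10 to 25 mg/kg, with little effect on litters.

Second, plan to fix dim staining at the bench. For permeabilized 50 µm floating sections, freshly combine PBS, 5 mM copper sulfate, 1 mM THPTA, 30 mM sodium ascorbate and 25 µM fluorescent azide, in that order. Apply it for 30 minutes, after any in situ hybridization.

Third, calculate the treated mean as m = 12 × r, where r is the fraction of pups retained. For roughly 95% assurance in each group, find the smallest n with n × m − 1.645 × 3 × √n ≥ 48. With r near one, five dams give a lower bound of about 49 pups, and they also provide independent litters for each day.

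Fourth, consider what keeping the high dose might cost. Losing a quarter of the pups would require seven dams per day, and losing half would require eleven. These are only scenarios, since neither the threshold nor the size of the loss is well established. You would need a pilot, with lost litters counted as zero, to estimate r.

Finally, spread the purchases out. Check early births against your records, and verify that E13.5 labels deeper layers than E17.5. If litters run small while labeling is strong, move toward 10 mg/kg before spending more on animals. This budget covers one injection and collection at birth, so any aim involving older pups needs its own validation.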